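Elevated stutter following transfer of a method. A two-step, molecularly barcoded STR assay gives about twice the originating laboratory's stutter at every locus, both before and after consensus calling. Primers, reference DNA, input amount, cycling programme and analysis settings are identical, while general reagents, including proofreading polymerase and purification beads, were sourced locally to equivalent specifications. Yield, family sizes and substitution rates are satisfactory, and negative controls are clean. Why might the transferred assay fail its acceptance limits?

The likeliest cause is the substituted polymerase. Fidelity specifications mainly describe base substitutions, whereas stutter arises from strand slippage, which proofreading corrects poorly. Even enzymes that share proofreading and a DNA-binding domain can differ about twofold in stutter, with SuperFi II tending to give more than Phusion Hot Start II. Slippage during the few barcoding cycles is inherited by the whole read family, so it raises raw stutter and survives consensus, making that step the main suspect.

The next candidate is reaction chemistry, particularly magnesium, dNTPs and additives, which may have changed with the enzyme's buffer. Match the original final concentrations. Less likely, the local beads may carry over barcoding primers that retag amplified products, although this should also distort family sizes. Check the bead ratio if barcode counts look high for the input.

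Obtain the originating laboratory's exact enzyme and buffer, and run reference DNA in triplicate with the original reagents in both steps, barcoding only, second PCR only, and neither. Restoring the barcoding enzyme should recover most of the consensus performance and may also do more for raw stutter than restoring the second enzyme, whose errors consensus largely removes. If neither helps, exchange finished libraries and reagent aliquots to separate preparation from sequencing, and verify the cycler's temperatures.

Once confirmed, specify the enzyme and buffer by product name and add a stutter check for new lots. If the original is unobtainable, screen several enzymes for barcoding, including Phusion Hot Start II. Choose on measured stutter and on-target yield, since processivity does not reliably predict slippage either, and revalidate with the best before considering wider limits.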